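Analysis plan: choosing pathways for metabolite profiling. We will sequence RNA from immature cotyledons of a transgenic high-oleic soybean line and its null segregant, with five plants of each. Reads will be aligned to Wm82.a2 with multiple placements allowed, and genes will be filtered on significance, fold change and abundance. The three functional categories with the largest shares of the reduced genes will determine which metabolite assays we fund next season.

Search every hit against known nuclear and organellar rRNA sequences before ranking any category. Wm82.a2 annotates dozens of ribosomal DNA (rDNA) segments as ordinary genes. In data like ours they pass all the planned filters, fall almost entirely in one direction, and can supply a quarter to a third of the reduced list. Left in, they would enlarge the denominator of every share and pad any category they were assigned to, so the assay budget would rest on distorted percentages.

We will inspect borderline alignments by hand and give confirmed rDNA models a separate count. Ribosomal protein genes will remain eligible as their own category, since they yield true mRNAs and can shift the opposite way.

The report will give the increased and reduced totals both with and without rDNA models. Each category's share will be its reduced non-rDNA genes divided by all reduced non-rDNA genes. If the search finds no matches, the original shares stand. Otherwise, funding will go to the three categories that lead after this recalculation.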